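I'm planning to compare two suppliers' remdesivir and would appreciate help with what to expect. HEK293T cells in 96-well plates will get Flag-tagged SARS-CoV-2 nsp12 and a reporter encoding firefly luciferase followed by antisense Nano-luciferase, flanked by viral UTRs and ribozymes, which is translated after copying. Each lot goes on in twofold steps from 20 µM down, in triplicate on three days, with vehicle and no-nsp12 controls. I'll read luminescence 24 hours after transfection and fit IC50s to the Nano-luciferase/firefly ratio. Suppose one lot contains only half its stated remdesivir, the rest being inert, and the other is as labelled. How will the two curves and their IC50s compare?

Your top dose of 20 µM is high enough that remdesivir might affect cell health or host expression, and dividing by firefly may not correct that perfectly. To distort this comparison, though, such effects would have to differ between lots at the same real drug concentration. Since the filler is inert, they won't. A well given 20 µM of the weak lot is equivalent to one given 10 µM of the good lot, including any toxicity.

Plotted against labelled concentration on a log axis, the curves will have the same shape, with the weak lot shifted right by one dilution step, or 0.3 log units. Its apparent IC50 will be about twice as high, and any decline in firefly will shift by the same step.

The weak lot will show less inhibition at the top dose unless both have reached the plateau, so fit them together with shared slope and plateaus. Provided your doses bracket both midpoints, the IC50 ratios from your three days should scatter around two.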